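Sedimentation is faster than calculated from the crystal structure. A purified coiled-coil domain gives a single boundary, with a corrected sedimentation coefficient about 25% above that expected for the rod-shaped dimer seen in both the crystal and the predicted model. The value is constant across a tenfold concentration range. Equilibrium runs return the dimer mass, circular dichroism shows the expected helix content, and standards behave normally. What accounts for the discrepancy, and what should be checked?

The dimer is most likely more compact in solution than in the crystal. At fixed mass, sedimenting 25% faster means 20% less friction, and the equilibrium and dilution results exclude further association. The best candidate is two helical hairpins packed into a four-helix bundle, which retains the mass and helicity at about half the length. The crystal may have captured a domain-swapped form of similar energy, which prediction can also favour. A hinged rod, or rapid exchange between the two forms, is also possible.

First check the calculation with HullRad or HYDROPRO, using the complete construct and correct biological dimer, and confirm the partial specific volume and buffer corrections. Such errors usually amount to a few percent, and unmodelled disordered tails would add friction.

The most useful next experiment is SEC-SAXS, with about 50 µL at 5 mg/mL. A bundle should show a much smaller radius of gyration and roughly half the maximum dimension, while a hinged rod should retain a tail of longer distances. Also obtain the cross-sectional radius, Rc, by plotting ln[qI(q)] against q², where the linear region (qRc below about 1.3) has a slope of −Rc²/2. As a rough guide for a single species, two helices give 8 to 9 Å and four give 10 to 14 Å. Inspect the middle of the sequence for a heptad break or turn-forming residues, and fit hairpin models alongside the rod.

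For confirmation, or if SAXS is unavailable, label both ends of one chain for FRET or DEER and exchange it with excess unlabelled protein. A short distance would show that the chain folds back.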